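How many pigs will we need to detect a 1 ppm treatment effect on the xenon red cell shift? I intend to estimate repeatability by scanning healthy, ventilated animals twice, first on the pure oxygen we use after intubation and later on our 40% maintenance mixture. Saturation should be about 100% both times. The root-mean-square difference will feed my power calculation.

Those scans aren't replicates, and they would inflate your sample size. Even with saturated arterial blood, a pig's shift sits about 2 ppm lower on pure oxygen, opposite to the trend in human blood. That is twice your target effect.

Scan at 40%, 100% and 40% instead, measuring arterial oxygen pressure each time and letting it regain baseline before the final scan. Check that the shift returns too. Any conversion between settings needs your own pig calibration against that pressure. Calculate your animal numbers only from repeats taken on the same mixture.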